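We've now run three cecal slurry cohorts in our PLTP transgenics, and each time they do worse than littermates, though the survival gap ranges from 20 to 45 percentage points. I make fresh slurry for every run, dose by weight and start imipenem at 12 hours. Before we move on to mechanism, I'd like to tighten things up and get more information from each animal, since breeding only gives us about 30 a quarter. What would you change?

I'd switch to one large frozen slurry batch. Pool cecal contents from wild-type donors at 100 mg/mL in PBS with 15% glycerol, filter, aliquot while stirring and store at -80°C. Plate a thawed vial, titrate in purchased B6 mice, then confirm about 70 to 80% survival in a few littermates.

Your result is already encouragingly consistent, though. With around 15 per genotype, the standard error on the gap is about 17 points, so chance alone could explain that range. Analyze the three runs together in a Cox model stratified by cohort, and stop spending mice on survival alone.

Put the next 30 into two harvests, at 6 and 12 hours, before antibiotics or deaths distort the comparison. That gives seven or eight per genotype per time, balanced by sex and litter and scored blind. If you expect subtle differences, use them all at 12 hours.

From each, collect temperature, clinical score, blood and peritoneal bacterial counts, lavage cells, cytokines, corticosterone, urea and ALT, and bank liver, lung, kidney and frozen adrenals. Higher counts would suggest impaired clearance, while more injury at equal counts suggests poorer tolerance. If nothing separates, try 24 hours.

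Bleed everyone a week or two beforehand for HDL and PLTP activity. PLTP overexpression usually lowers HDL, and if that tracks severity, HDL replacement is your first mechanistic experiment.

HDL also supplies cholesterol for corticosterone synthesis. Low HDL doesn't always deplete the adrenals, so check yours with Oil Red O. If transgenics have less lipid and lower septic corticosterone than littermates, test steroid replacement in both genotypes before calling this an immune defect. Judge each against its own vehicle arm, since steroids can also close the gap by harming controls.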